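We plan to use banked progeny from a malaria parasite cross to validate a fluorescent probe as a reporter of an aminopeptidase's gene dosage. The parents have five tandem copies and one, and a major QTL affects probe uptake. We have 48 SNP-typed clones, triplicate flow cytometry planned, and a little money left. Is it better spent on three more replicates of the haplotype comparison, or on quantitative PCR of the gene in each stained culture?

Best answer: A validation needs known reference values, and yours are currently deduced from pedigree. That deduction is unsafe for tandem arrays, whose size can shift while every flanking SNP remains as it was in the parent.

Imagine that the probe works perfectly, but a good share of the nominal five-copy clones now have one or two. They will stain dimly, the haplotype groups will overlap, and you will reject the probe for reporting the truth. Extra replicates would only sharpen the readings from mislabelled samples. Changes this large are possible within one parasite cross, although their frequency at other arrays is unknown.

Pay for the PCR. Take DNA from all 48 cultures on the day of staining, since it isn't settled whether copies are lost in meiosis or during culture, and normalise to a single-copy gene. Cross-tabulate the counts with the uptake allele to see which combinations you can judge. Then fit fluorescence against measured copies within each uptake genotype, and assess the probe on those two slopes and their confidence intervals.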